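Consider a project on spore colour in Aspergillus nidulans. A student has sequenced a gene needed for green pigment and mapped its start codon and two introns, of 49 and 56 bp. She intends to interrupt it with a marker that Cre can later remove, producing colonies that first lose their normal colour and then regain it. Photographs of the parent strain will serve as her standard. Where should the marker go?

Most people would choose an intron, expecting splicing to discard the loxP left after excision. In short fungal introns, however, this 34 bp scar can substantially weaken gene function even with every splice signal intact, possibly by forming a hairpin. Instead, insert the cassette about 7 bp upstream of the start codon, deleting nothing and orienting the scar to add no start codon. The cassette can silence the gene from either position, but the upstream scar can be nearly harmless. Evidence is limited and laboratories report mixed results, so compare colour onset and intensity in several excisants and the wild type.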